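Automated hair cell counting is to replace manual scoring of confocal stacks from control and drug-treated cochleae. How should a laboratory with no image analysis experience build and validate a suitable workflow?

I'd use an existing tool and put your effort into consistent imaging and validation. Start with the Hair Cell Analysis Toolbox (HCAT), which is free and was trained on cochlear images. If it struggles with your tissue, try Cellpose, which you can retrain by correcting outlines in its graphical interface. Imaris spot detection is a good alternative if your core facility has a license and can support you.

Standardize the images first. Stain for MYO7A, phalloidin and nuclei, and image fixed apical, middle and basal positions at 40x, with roughly 0.3 µm pixels and 1 µm steps, avoiding saturation. Maximum projections suit flat tissue, but overlapping cells need 3D analysis. Adding nuclear POU4F3 makes crowded cells easier to separate. Write down what counts as a surviving cell, such as a phalloidin-labeled bundle or cuticular plate above an intact nucleus, and report inner and outer hair cells separately per 100 µm. Don't require MYO7A positivity, because high-dose cisplatin can make it fade in intact hair cells in neonatal explants, so software and human scorers could agree on a false loss. Whatever your drug, compare structural and MYO7A counts in each condition before relying on that channel.

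Next, have two blinded people mark cells with Fiji's Cell Counter in about 40 to 60 stacks spanning all regions, staining batches and damage levels. Use half for tuning and reserve half for testing, splitting by animal so that related images never appear in both sets.

Freeze the settings and compare the test results with the manual marks cell by cell, because misses and false detections can cancel in totals. Reasonable targets are precision and recall of about 95%, or agreement as good as that between your scorers. Make Bland-Altman plots separately for control and treated tissue, and confirm that both methods give the same treatment effect. The main danger is error that changes with damage, since counting debris hides toxicity and missing dim survivors exaggerates it. If that happens, retrain with more damaged examples and test on fresh images, or keep a blinded manual correction step.

In routine use, inspect every overlay, recount about 10% by hand, and treat the animal as the replicate. Revalidate whenever the staining, microscope or software version changes.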